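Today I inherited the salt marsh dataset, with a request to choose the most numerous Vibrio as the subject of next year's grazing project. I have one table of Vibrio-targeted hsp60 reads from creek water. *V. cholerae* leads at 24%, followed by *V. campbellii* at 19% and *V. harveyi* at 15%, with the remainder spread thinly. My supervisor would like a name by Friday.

My front-runner carries hsp60 on both chromosomes, as does *V. vulnificus*. Both tend to be overrepresented, possibly through copy number and primer affinity together. Its 24% might be only a tenth of cells, which could put *V. campbellii* ahead. That expectation is thinly supported, so halving won't settle the ranking. I'll extract and sequence an even mixture of counted cells, calculate each species' efficiency as read share over cell share, divide the creek shares by those efficiencies and renormalize. Until that correction also recovers uneven mixtures, any name I give is provisional.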